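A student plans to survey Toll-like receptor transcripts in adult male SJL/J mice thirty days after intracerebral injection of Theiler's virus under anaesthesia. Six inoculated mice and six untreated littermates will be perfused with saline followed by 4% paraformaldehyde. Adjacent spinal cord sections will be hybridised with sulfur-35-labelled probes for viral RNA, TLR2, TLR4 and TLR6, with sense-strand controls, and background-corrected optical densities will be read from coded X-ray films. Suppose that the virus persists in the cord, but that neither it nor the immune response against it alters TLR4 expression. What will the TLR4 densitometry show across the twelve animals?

Let's start with what darkens the film. The TLR4 probe reports how much TLR4 message lies in a patch of cord, whichever cells carry it. We are supposing that neither the virus nor the response to it changes that expression, so any gap between the groups would need another source.

One candidate is the injection, since only six mice get anaesthesia, a needle and a bolus of fluid. A brain wound does activate microglia and astrocytes, and it can raise TLR expression. But let's mark where and when we measure. The wound is in the cerebrum, the reaction is mostly local and strongest in the first week or so, and we sample the spinal cord a month later. To mislead us, that small injury would have to sustain a distant rise large enough to show in regional film density. That is unlikely. Vehicle-injected mice would be tidier controls, and would matter much more if we sampled near the needle track or after a few days.

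We might also wonder whether inflamed, cell-rich tissue holds sulfur-labelled probe nonspecifically. It can, but with ordinary stringent washes the contribution should be small, and binding strong enough to mimic induction should also darken the same lesions in the adjacent sense-strand sections.

So we expect similar background-corrected TLR4 densities in all twelve animals, with the inoculated and untreated values overlapping and only ordinary scatter between mice and sections. The shared baseline may be faint. Viral RNA will appear in the inoculated cords alone, probably in white matter patches, and the neighbouring TLR4 sections will show no matching rise.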